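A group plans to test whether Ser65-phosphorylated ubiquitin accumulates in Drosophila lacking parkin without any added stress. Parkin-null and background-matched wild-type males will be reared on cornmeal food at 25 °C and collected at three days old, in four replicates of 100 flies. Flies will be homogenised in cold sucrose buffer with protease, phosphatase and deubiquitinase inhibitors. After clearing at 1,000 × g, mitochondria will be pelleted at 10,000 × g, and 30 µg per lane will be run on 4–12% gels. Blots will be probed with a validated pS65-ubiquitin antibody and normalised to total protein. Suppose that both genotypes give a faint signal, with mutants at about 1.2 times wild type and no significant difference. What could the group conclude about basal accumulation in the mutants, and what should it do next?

It is tempting to read this as no accumulation without stress, but we have reason to expect otherwise. PINK1 makes pS65-ubiquitin, and Parkin helps clear the mitochondria carrying it. Parkin also supplies ubiquitin for phosphorylation, though, so a small net change is possible.

Matched background, sex and age remove the obvious confounders, and cold buffer with inhibitors makes enzymatic loss less likely. Three days could be early, but parkin-null flight muscle already has mitochondrial defects by then. Antibody validation shows that it recognises the epitope, although a faint signal in fly extract could still be mostly background.

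What we have not established is that the pellet contains the same share of mitochondria in both genotypes. Swollen, damaged mitochondria might rupture, or sediment with myofibrils and cuticle at 1,000 × g. We could then be discarding the organelles richest in pS65-ubiquitin, particularly from mutants, and comparing the healthier remainder. Loading 30 µg and normalising to total protein would conceal that loss, and more replicates would simply reproduce it.

We can therefore conclude only that no difference was detected in this fraction. That does not establish equal levels in the flies, nor does the 1.2 ratio establish a small increase.

Next we should bypass fractionation, homogenising flies of the same age directly in hot SDS buffer and comparing whole-lane signal, including the high-molecular-weight smear. Alongside them we should run Pink1-null flies to define background and paraquat-treated wild type to show that the blot can detect a real rise.

On balance we would expect a clearer excess in the mutants, though with only moderate confidence, since selective loss is a suspicion. If the genotypes still match, with narrow confidence limits and working controls, we could reasonably conclude that there is little whole-fly accumulation at three days.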